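Staining for TEX14 is meant to count the bridges joining germ cells in fetal mouse ovaries. But bridges acquire this protein gradually, so many young ones go uncounted, and maturation looks like a rise in connections. A marker for one form turns a difference in kind into an apparent difference in amount.

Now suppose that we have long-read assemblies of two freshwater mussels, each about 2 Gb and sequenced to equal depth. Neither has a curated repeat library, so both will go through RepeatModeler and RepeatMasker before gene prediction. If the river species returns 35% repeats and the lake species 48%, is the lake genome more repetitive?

Again we are comparing totals through one selective detector, and whatever lacks its cue drops out. Interspersed elements are our mature bridges, readily seen. Long satellite arrays are our young ones. If the river mussel holds more of its repeats as satellites, our ranking could even be backwards.

This pipeline can miss most tandem sequence in a slug, so we should suspect it in mussels too. To find out, hardmask interspersed repeats in copies of both assemblies and run Tandem Repeats Finder. Take the union of tandem and RepeatMasker intervals, compare those totals, and softmask each original with its union. Before comparing transposon classes, run a second pipeline, because their percentages can shift while the interspersed total barely moves.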